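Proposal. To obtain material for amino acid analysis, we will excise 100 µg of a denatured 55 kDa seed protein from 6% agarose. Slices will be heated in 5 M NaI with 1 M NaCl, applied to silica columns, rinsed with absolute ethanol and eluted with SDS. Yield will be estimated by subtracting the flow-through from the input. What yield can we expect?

Review. This estimate counts everything captured as recovered. That is unsafe whenever a sample undergoes harsh treatment before adsorption, since an altered product may be retained for good.

Subtraction will give an impressive figure here, and the real yield will be poor. Protein heated this way seems to stay on the column, possibly crosslinked through oxidation, so the analyst would receive far less than the label claimed.

The salts are right for binding, but the authors should address failed elution by adding about 1% fresh DTT or β-mercaptoethanol before heating. Putting it in the eluent instead will not suffice. Roughly three quarters is then a reasonable planning figure, though it rests on limited evidence. They should confirm it by running the eluate itself on SDS-PAGE beside a dilution series of the input.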